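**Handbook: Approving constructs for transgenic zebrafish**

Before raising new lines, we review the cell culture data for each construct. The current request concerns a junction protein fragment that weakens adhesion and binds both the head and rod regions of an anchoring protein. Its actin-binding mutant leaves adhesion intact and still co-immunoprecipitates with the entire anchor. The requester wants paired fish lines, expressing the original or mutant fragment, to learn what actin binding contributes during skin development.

1. **Hold the injections until each anchor contact is checked.** The entire anchor may precipitate through just one region, so the proposed lines could differ in more than actin binding.
2. **Run the deciding comparison.** Test both fragments against entire, headless and rodless anchor, with input blots. Binding that disappears only for the mutant reveals a damaged contact.
3. **Match the constructs to the adhesion assay and planned transgenes.** Selectivity in a smaller domain may not carry over.
4. **Identify what inhibition needs.** Disable each anchor contact, and assay truncations for binding and adhesion. Binding alone does not guarantee an effect.
5. **Check the target's role.** Delete the suspected anchor region in matched cells that still adhere measurably, and look for lost sensitivity. Monitor another actin-dependent process for general disruption.
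6. **Approve the pair as an actin-binding comparison only if both contacts persist.** Otherwise, request another mutation, because a difference between the fish could reflect lost actin binding, lost anchor contact or both. Record retained binding as qualitative, since these blots do not measure affinity.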